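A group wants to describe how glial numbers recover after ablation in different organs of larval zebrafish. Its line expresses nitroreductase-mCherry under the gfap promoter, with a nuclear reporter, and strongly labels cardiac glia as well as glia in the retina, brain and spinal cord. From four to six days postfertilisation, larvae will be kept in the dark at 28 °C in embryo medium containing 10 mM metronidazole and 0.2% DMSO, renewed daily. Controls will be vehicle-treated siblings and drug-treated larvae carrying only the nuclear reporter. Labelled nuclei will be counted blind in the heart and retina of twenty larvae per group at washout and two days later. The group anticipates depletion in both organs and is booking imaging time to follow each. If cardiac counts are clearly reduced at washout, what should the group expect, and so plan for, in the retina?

Loss of cardiac glia would show that the drug is active and that the transgene can kill cells. Extending that result to the retina requires enzyme expression and drug access there too. Strong retinal labelling supports the first, since mCherry is joined to the nitroreductase. The blood-retinal barrier might seem to threaten the second, but metronidazole is small, largely uncharged and readily enters nervous tissue. Two days at 10 mM with daily renewal gives it ample opportunity.

DMSO can alter permeability and stress tissue at higher concentrations, but 0.2% is low, metronidazole does not depend on it to cross membranes, and the vehicle siblings receive it too. Metronidazole has antibacterial effects and some toxicity without nitroreductase, which the drug-treated reporter-only larvae cover. Darkness is shared by all groups. None of these offers a good reason for the retina to be spared while the heart responds.

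Timing is less certain. Dying Müller glia may retain fluorescent nuclei until they are cleared, so a count at washout could understate the damage. Surviving Müller glia can also divide after injury, and the retinal margin continues to add new cells. Those processes could change the depth of the decline, but are unlikely to conceal it completely during continuous treatment, when new cells expressing the transgene also become vulnerable. A lower retinal count two days later would thus be compatible with delayed clearance, and would not by itself show that regeneration had failed. Comparison with controls of the same age will account for normal growth. Because brain and spinal glia are targeted as well, any recovery will describe larvae with widespread glial injury.

The group should expect retinal depletion alongside the cardiac loss. That direction is likely, although the heart cannot predict its size or the pace of recovery. Imaging time should be booked for both organs at washout and two days later, with the treatment and controls left as designed.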